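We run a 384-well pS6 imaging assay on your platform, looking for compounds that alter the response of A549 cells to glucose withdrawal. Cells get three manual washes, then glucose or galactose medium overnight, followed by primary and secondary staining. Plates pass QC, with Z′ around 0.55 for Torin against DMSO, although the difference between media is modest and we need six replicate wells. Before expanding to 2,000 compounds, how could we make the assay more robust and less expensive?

To screen glucose withdrawal, lower glucose without adding galactose. Cells in galactose can respire enough to avoid energy stress and keep mTORC1 on, which may be narrowing your window. This varies by cell type, so check it in the pilot below.

Leftover glucose also narrows the window. If you use standard FBS, switch to dialysed, since 10% serum adds roughly 0.5 mM glucose. Manual washes also leave variable carryover and dislodge cells. A glucose assay on fresh medium and on medium from just-exchanged wells will separate the two sources. Try washing cells in bulk and seeding directly into assay medium, which removes those plate washes, provided attachment holds.

The next suspect is the line. A549 cells lack LKB1, which blunts AMPK signalling to mTORC1. Run one pilot comparing both sera in galactose and in 10, 2, 0.5 and 0 mM glucose at 2 hours, 6 hours and overnight. If the window stays small, use LKB1-restored A549 or an LKB1-positive line.

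Judge that pilot by Z′ between media, aiming for about 0.5, because Torin only shows that you can detect near-complete inhibition. Compare median intensity with percentage of pS6-positive cells, and use nuclear counts to flag toxicity.

To cut staining costs, titrate a directly conjugated pS6 Ser240/244 antibody at 10 to 15 µL per well. The biggest saving is replication: once the window improves, screen single wells in each medium, then confirm hits in triplicate dose responses. At 320 compounds per plate, that is 14 primary plates instead of about 80.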